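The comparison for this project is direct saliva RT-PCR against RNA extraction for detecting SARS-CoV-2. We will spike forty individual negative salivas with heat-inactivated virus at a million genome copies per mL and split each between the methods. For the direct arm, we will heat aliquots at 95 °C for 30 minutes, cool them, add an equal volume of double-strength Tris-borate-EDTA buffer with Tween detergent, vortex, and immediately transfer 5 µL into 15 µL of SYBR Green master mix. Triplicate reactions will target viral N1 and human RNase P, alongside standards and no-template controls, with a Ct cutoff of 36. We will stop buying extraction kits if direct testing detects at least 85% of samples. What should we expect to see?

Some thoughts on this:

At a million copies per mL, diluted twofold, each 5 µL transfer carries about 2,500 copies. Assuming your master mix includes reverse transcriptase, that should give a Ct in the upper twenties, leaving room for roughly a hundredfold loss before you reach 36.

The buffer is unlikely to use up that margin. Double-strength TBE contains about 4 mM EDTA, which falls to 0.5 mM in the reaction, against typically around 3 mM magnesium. The saliva is harder to predict, because nothing removes its debris and you vortex just before pipetting. What does that put into the well? Suspended material could inhibit the enzymes, but it could also carry viral RNA, so the protocol alone does not tell you whether mixing helps or hurts.

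A small amount of experimental evidence suggests that it can hurt. Freshly mixed samples sometimes lose more than your hundredfold margin, probably through inhibitory particles, while RNase P still amplifies. Settling tends to improve detection without rescuing everything. Results are mixed between laboratories, so you need to check this with your reagents.

Expect extraction to detect nearly all forty, with a real but uncertain risk that direct testing gives late Cts and falls short of the required 34. Test each saliva both freshly vortexed and after at least five undisturbed minutes, drawing 5 µL from the upper liquid. Compare N1 detection and Ct for both handlings against extraction before you stop buying kits, and do not take normal RNase P as proof that a negative is valid.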